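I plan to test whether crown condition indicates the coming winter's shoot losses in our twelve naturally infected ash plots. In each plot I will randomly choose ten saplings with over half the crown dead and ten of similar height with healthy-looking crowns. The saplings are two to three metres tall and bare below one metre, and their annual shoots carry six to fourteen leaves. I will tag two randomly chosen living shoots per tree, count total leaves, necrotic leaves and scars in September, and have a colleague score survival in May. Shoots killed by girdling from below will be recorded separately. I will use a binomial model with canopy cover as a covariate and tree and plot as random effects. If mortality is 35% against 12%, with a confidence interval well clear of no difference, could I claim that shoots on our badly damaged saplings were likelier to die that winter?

Your claim compares the fate of shoots on two kinds of sapling, in your plots, over one winter, so what matters is whether those shoots are fairly chosen and fairly counted. Random selection at both levels keeps you from tagging the sickliest shoots on the sickliest trees. The living shoots on a half-dead crown are survivors or regrowth and may well be unusual, but they are also the only ones that can still die, which makes them the right population.

Could location produce the difference? Damp, shaded patches can favour infection, but both groups come from every plot, their heights are similar, and you allow for canopy cover. Damaged trees might still be more susceptible genetically or have poorer roots. Those would be reasons why crown condition predicts loss, and they would leave your statement true. The same goes for differences in leaf number or necrosis, so any difficulty in interpreting September's scars does not affect the survival comparison.

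Two shoots on one sapling can share a fate, especially if a single stem lesion girdles both. Your tree effect handles that dependence, and although two shoots say little about any one tree, you have 120 trees in each group. The percentages correspond to about 84 deaths against 29, far more than a few unlucky saplings could explain. Girdling would complicate a claim that each shoot died through infection of its own leaves, but you are claiming only that it died, and your separate record lets readers see how. By May, flushing should make most survivors obvious, and a handful of late buds mistaken for dead ones could not create a gap of 23 points.

Yes, with that result and interval you could confidently say that shoots on your badly damaged saplings were likelier to die that winter. The size of the difference might change in another year or another wood, but your wording already stays within what you sampled. I would run the study as you have planned it.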